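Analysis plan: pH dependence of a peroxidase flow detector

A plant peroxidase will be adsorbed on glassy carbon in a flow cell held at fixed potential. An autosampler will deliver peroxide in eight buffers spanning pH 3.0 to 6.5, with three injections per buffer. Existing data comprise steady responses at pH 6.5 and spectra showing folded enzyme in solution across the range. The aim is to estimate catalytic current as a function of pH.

The conventional design randomises buffer order on one electrode, which assumes that each exposure leaves no lasting effect. However, acid tolerated in solution may permanently disable adsorbed enzyme. One early acidic injection would then depress all later currents, and averaging would not repair the curve.

We will therefore secure the pH 6.5 data first and test successively lower values on separately coated electrodes. Each run will follow the order 6.5, test pH, 6.5, at equal peroxide concentration. Recovery will be the last background-corrected current divided by the first. Control electrodes will receive the same flow, timing and peroxide entirely at 6.5.

Only pH values whose recovery matches the controls within replicate scatter will enter the fit. Others will be reported as irreversible loss, and those coatings will not be reused. The accepted range will apply only to this enzyme on glassy carbon.

Lost current will not automatically be attributed to wash-off, since enzyme may remain attached in an altered form. That mechanism is tentative, so we will examine failed surfaces by infrared spectroscopy, allowing for orientation effects.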